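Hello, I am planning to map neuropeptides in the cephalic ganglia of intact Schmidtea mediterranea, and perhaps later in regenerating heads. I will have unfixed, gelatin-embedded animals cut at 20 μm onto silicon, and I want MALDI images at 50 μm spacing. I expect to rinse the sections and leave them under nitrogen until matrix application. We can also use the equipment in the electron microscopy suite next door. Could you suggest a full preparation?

I would change the nitrogen step. Once rinsed, unfixed planarian sections crack under nitrogen, and a desiccator cracks them too. Ask your neighbors for their supercritical CO₂ dryer, which they may call a critical point dryer, because drying this way minimizes the cracking.

1. Give the sections 10 s in ice-cold 150 mM ammonium acetate and, without pausing, 30 s in 100% isopropanol. This takes out signals that interfere at m/z 1500–1600.
2. Put 10 ml of 100% isopropanol in the dryer chamber and submerge the sections in it.
3. Introduce bone-dry liquid CO₂ with a slow 90 s fill, followed by 30 s at the regular rate.
4. Flush out the isopropanol with liquid CO₂ for 4 min.
5. Take the chamber above 1200 psi and 31 °C, and stay there for 4 min.
6. Let the pressure fall slowly to 550 psi, vent the rest and apply your matrix.

With this preparation, imaging at 50 μm shows neuropeptides localized within the ganglia of intact animals. Be more careful when you move on to regenerating heads, since the delicate new tissue may be lost. Check that it is still on the wafer before interpreting a blank area.

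Is this sure to work? No. The sections look less cracked, but nobody can give you a cracking rate or a size for the improvement from that. It is also unsettled whether cracks would distort images at your spacing, and how much peptide escapes or shifts during preparation. A weak signal therefore won't prove that a peptide is scarce. You can judge the benefit yourself by drying a few adjacent sections under nitrogen and comparing photographs and ion images.

Since your sections are the kind this is known to help and the equipment is close by, book the dryer and begin with the intact animals.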